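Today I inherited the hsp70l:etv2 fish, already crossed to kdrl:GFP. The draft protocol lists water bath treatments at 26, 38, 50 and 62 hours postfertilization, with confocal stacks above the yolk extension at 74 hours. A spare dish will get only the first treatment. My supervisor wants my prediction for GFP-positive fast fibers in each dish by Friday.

I expect the spare dish to work well and the main dish to have practically no ectopic GFP. It is tempting to reason that more Etv2 means more kdrl, but embryos normally use this factor briefly, and driving it again and again can cancel the response. Only the 26-hour treatment falls within the responsive period of about 22 to 30 hours. The other three prolong exposure, probably weakening intersomitic vessel GFP and causing swelling around the heart.

I will therefore make one half-hour treatment at 38.5°C our default. I will keep the four-treatment dish and add a two-treatment dish, all starting at 26 hours and imaged together. Heating siblings without hsp70l:etv2 on each schedule will reveal any effect of temperature itself. That check is worthwhile because my prediction has only qualitative support and no settled mechanism. If fibers fade, I will follow them individually and stain for apoptosis.

I should not carry this default straight into human cells. They can convert through days of steady ETV2, so I would also test that, with and without switching it off afterward.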